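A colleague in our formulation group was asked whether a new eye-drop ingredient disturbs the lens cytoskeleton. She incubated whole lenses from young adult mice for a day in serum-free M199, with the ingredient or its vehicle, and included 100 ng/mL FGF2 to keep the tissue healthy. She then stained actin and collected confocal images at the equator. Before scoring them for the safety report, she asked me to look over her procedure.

Most people would reach for that familiar concentration, but it is meant for differentiating epithelial explants. Whole mouse lenses stay near normal for a day with about 1 ng/mL. As little as 5–25 ng/mL further suppresses basal protrusions and tightens tip packing, so an ingredient with similar effects could pass as harmless. She should repeat both groups at 1 ng/mL. Since the evidence for this dose is thin, she should also check vehicle lenses against freshly fixed ones, looking for smooth hexagons by the fulcrum and lamellipodia farther back.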